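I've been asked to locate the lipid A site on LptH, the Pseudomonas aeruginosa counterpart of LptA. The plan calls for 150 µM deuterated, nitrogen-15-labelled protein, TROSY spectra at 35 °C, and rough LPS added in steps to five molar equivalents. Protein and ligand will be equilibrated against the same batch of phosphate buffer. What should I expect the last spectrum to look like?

The obvious worry is that a pH or salt mismatch will move peaks, but the shared buffer takes care of that.

I'm less comfortable with "five equivalents". That counts what I pipette, whereas a protein responds only to what it can reach. When an oily ligand lacks most of its hydrophilic portion, much of it may sit in poorly dispersed clumps, and an apparent excess can leave the sites nearly empty.

Rough LPS keeps lipid A but has no O-antigen to help disperse it. Since a fast-exchange shift scales with occupancy, my last spectrum could look just like my first, and I might write off a real binder. That can happen with E. coli transport proteins, even in detergent. The evidence there is slight, so for LptH it's only a suspicion. Shifts with smooth LPS, where rough gives none, would show that the blank was misleading.

I'll therefore begin with purified smooth LPS, although I don't expect the O-antigen to touch the protein. I'll use the same buffer without detergent, start at about 0.1 mg/mL, and divide each peak's intensity by its LPS-free value before adding more. Other proteins can lose signals across entire domains at 0.2–0.5 mg/mL, probably on slowly tumbling micelles, and that wouldn't give me a site. If intensities hold, I'll go to 0.8 mg/mL, or towards 2 mg/mL if shifts are weak, and look for small, clustered changes with no plateau.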